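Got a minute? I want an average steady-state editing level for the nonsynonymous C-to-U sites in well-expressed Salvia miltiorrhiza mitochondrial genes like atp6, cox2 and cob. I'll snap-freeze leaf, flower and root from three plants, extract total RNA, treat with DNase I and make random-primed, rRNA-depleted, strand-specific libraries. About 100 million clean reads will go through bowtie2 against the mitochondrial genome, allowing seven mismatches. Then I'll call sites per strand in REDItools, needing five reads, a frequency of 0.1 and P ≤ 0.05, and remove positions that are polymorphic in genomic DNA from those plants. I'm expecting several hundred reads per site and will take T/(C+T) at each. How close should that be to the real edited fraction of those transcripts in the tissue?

My first thought is that read counting assumes edited and unedited molecules are recovered and aligned equally well. Ordinary RNA-seq alignment was built for reads that nearly match the reference, whereas plant mitochondrial transcripts carry many edits, so I wonder whether edited reads get discarded. In genes like these I'd expect roughly one to two sites per hundred bases, or a few per read. Seven mismatches accommodates that, and there should usually be enough unedited sequence to seed an alignment. An unusually dense cluster could lose some reads, but even losing a tenth of the edited reads would only turn a true 90% into 89%.

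I also wonder about nuclear copies of mitochondrial DNA, whose transcripts could add unedited Cs or fixed Ts. To move the estimate by several points, they would have to supply several percent of the reads. Most such copies are silent or barely transcribed, while atp6, cox2 and cob transcripts are abundant. DNase treatment and the genomic polymorphism filter reduce the opportunity further, so I don't expect this to matter.

Then I ask whether the library represents the right RNA population. Poly(A) selection would mislead here, because plant mitochondrial polyadenylation marks transcripts for degradation. Random priming after rRNA depletion avoids that, and strand specificity keeps antisense RNA out of the count. Some incompletely edited precursors will be included, but they belong to the steady-state pool you want to measure.

I'd therefore expect T/(C+T) to be within a few percentage points of the real edited fraction. With 300 independent reads, the sampling standard error is about 1.7 points at 90% editing and 2.9 points at 50%, and averaging across sites reduces that noise. I'd go ahead and report the mean for each tissue, describing it as the average over detected nonsynonymous sites edited at 10% or more.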